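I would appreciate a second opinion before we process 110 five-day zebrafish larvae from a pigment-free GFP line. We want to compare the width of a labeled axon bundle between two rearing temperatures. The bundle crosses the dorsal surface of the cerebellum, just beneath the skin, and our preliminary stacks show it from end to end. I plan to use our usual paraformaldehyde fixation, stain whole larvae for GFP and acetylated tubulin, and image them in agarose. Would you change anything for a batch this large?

Your usual preparation suits this question, so go ahead with it. Large batches at this age become troublesome when the target lies on the bottom or side of the brain, behind the eyes, jaw or gills. Every brain then has to be isolated, and it pays to fix in 2% trichloroacetic acid, digest briefly with collagenase and swirl the brains out together.

Your bundle lies on the dorsal surface and is already visible along its full length. Removing the brains would reveal nothing more that you need, while the acid would blur bright-field landmarks and could restrict your choice of antibodies.

Anesthetize the larvae, fix them in paraformaldehyde, and permeabilize, block and stain them as you normally do. Process the two temperature groups side by side with the same antibody mixtures. Embed them in rows with their backs toward the objective, and keep the acquisition settings constant. Measure bundle width at the midline with the group labels hidden. Record body length as well, since rearing temperature changes the pace of development.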